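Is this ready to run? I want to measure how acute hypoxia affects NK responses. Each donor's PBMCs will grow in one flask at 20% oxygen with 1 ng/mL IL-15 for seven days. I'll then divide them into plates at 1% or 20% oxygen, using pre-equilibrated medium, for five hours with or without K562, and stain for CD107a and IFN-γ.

Donor variation is covered, since everyone supplies both arms. A week before a single measurement does catch the eye, because separately growing populations can drift until an early difference vanishes. When PBMCs spend that week at different oxygen levels, the suppression seen on day 3 disappears for CD107a and reverses for IFN-γ, apparently because only the normoxic cells divide much and lose cytokine output.

That requires separate histories, and your cells share a flask until the challenge. They enter both arms with the same divisions behind them, and five hours is too short for appreciable divergence through proliferation. Go ahead on day 7. Subtract the unstimulated percentage at each oxygen level, calculate each donor's hypoxic-to-normoxic ratio, and report it as the effect of acute exposure.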